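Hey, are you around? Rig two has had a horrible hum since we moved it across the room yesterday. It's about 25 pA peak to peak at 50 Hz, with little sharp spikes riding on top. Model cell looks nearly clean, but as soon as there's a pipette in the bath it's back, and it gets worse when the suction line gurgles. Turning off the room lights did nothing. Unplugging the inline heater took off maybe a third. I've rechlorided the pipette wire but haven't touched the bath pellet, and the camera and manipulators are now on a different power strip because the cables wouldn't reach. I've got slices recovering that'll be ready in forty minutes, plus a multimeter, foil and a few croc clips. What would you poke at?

I'd go for the bath ground and suction line first. A clean model cell points to something connected through the fluid, and the gurgling implicates suction. Swap or rechloride the bath reference (lightly sand it if it's a sintered pellet), submerge it fully, and check for no more than a couple of ohms along its lead to the headstage ground plug.

Then, with a pipette in the bath, stop perfusion and lift out the suction tube. If the hum drops, that line is your aerial. Adjust it to sip steadily, put a drip break in the inflow and waste lines, and wrap the nearby tubing in grounded foil. Wipe up any salt or leaks under the chamber, which can create a second ground.

Next, unplug the camera and manipulators at the wall, one at a time. Their power supplies could explain the spikes, and the second strip may have made a ground loop. If that helps, run them from the amplifier's outlet with an extension. Shield the heater cable with foil clipped to the rig's single ground point, and check that the cage and microscope were reconnected after the move.

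If it's still there at thirty minutes, record with the offenders unplugged, at room temperature if the experiment allows. The slices will happily wait another half hour.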